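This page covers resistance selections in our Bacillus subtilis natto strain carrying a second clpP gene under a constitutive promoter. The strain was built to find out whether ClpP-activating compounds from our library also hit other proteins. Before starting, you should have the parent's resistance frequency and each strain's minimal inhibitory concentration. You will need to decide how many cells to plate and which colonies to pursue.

One missense allele can confer resistance despite an intact spare, because misassembling ClpP subunits capture healthy ones.

1. Predict colonies as cells plated times the parental frequency, since squaring that frequency assumes both copies must fail.
2. Test 10⁷ to 10⁸ cells per plate from both strains first, because evidence is sparse. Equal frequencies argue against scaling up.
3. Compare their ClpP levels during treatment, which can make native output overwhelm the spare's.
4. Sequence both loci, including promoters, in highly and moderately resistant isolates. Resistance level can reflect which copy mutated.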